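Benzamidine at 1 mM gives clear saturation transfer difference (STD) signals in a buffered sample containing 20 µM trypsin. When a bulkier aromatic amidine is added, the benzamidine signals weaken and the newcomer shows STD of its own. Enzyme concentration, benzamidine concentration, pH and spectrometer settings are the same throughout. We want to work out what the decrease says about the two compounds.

Saturation reaches a ligand while it is bound, so the initial STD slope scales with its bound fraction. With self-assembled gel fibres, additives can create more solid and alter exchange, making dissolved concentrations and solid-state spectra necessary. Trypsin, however, supplies one specificity pocket per molecule, so ordinary competition applies.

For free ligand L and competitor I, with dissociation constants Kd and Ki, occupancy is L/[L + Kd(1 + I/Ki)]. Dividing by occupancy without competitor gives:

slope ratio = (L + Kd)/[L + Kd(1 + I/Ki)].

Read the decrease as displacement, and solve for Ki using benzamidine's known Kd.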